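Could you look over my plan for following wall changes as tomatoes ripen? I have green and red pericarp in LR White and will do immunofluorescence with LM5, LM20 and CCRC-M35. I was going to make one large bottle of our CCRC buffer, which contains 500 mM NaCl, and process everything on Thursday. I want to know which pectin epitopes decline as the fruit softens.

Make a second bottle containing 10 mM potassium phosphate, pH 7.2, and 100 mM NaCl. Use it for the LM slides' washes and anti-rat secondary dilution at both ripening stages, keeping CCRC-M35 separate at 500 mM. High salt can make LM binding unreliable, which you could mistake for pectin loss.

This guidance comes from limited Arabidopsis experience, so try both buffers on adjacent tomato sections with positive and no-primary controls at equal exposure. If LM labeling is faint while CCRC-M35 shines, check salt before blaming the secondary or the fruit.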